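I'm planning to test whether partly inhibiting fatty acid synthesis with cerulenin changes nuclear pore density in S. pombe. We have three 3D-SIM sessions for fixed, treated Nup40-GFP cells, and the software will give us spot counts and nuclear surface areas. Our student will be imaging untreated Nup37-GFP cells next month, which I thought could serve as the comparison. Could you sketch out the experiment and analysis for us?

Your counts will come from software finding spots of one tagged protein in a reconstructed image. Strains with different tagged nucleoporins give reproducibly different totals, so Nup40 against Nup37 could show a "drug effect" even if cerulenin does nothing. It is unsettled whether the tags report pores differently or the strains truly differ, and batch variation may contribute.

The essential change is to use Nup40-GFP on both sides. For each session, split a fresh culture between drug and solvent, then fix and image both together, since counts vary between replicates even with one marker. Compare cells at the same cell cycle stage, with detection settings locked.

For each nucleus, calculate:

Relative density = (count ÷ nuclear surface area) ÷ mean density of that session's solvent control.

Report the ratios across all three sessions. This is a serviceable way to combine them, although it isn't proven superior to raw densities.

Next, measure total nuclear fluorescence per surface area from the unreconstructed images. Simulations suggest you'll miss roughly 10–30% of pores at ordinary densities. The shortfall grows with density and probably with clustering, and neither ratios nor another tag reliably removes it. A lower count with steady fluorescence doesn't justify saying that pores were lost.

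If the result matters, repeat it with Nup37-GFP and its own solvent control, as a marker's offset might shift under treatment. Avoid Alm1, which misses about half the pores, and Nup211, which may do likewise.

Should mixing tags become unavoidable, grow, fix and image both wild-type strains side by side on three days and calculate each day's density ratio. Accept them as comparable under those conditions only if the ratios' distance from one and their scatter are both small beside the drug effect you care about. Otherwise, keep separate baselines. That exercise can expose an offset but cannot explain it.

Since you can simply split your culture, book all three sessions for Nup40-GFP with and without cerulenin.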